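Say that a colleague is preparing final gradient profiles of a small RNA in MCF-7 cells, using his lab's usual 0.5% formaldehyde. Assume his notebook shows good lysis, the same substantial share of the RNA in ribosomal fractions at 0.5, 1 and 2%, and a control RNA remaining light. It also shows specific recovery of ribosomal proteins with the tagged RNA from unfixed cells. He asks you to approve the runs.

A hurried profile could understate comigration if the RNA were one that needs unusually strong fixation to stay with ribosomes. That concern arises when retention is still climbing beyond the routine dose. Here the notebook shows that it has already leveled off at 0.5%, for this RNA in these cells, and the association has support from unfixed material. More formaldehyde would widen the peaks without retaining more RNA. Approve the runs at 0.5%, and have him report the share that comigrates with subunits and polysomes.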